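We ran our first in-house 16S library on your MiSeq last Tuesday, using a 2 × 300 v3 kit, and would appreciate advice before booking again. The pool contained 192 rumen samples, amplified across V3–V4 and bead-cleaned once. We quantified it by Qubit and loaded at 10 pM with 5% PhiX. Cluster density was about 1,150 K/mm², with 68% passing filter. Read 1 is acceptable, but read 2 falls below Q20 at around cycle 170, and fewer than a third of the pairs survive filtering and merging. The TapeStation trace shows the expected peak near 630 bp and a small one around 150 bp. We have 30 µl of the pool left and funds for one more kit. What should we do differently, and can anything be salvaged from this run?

The likeliest problem is overclustering with too little PhiX for a low-diversity library, made worse by the 150 bp product, which is probably adapter or primer dimer. Dimers cluster very efficiently, so a small peak can take a large share of the reads. Check by counting short inserts and adapter read-through in read 1, and look at the aligned PhiX percentage.

For the next run, clean 20 µl of the pool with beads at 0.7 to 0.8×, keeping the rest in reserve. Confirm on the TapeStation that the small peak has gone, and repeat if necessary. Quantify by library qPCR, adjusted for the 630 bp size, then load at about 6 to 8 pM with 20% PhiX, using freshly diluted NaOH. Aim for 700 to 900 K/mm² and over 80% passing filter, which should still give roughly 50,000 raw pairs per sample. If recovery is poor, repool from the indexed PCR plates.

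Before booking, send us the run ID so that we can review the PhiX error rates and intensities. Some read 2 decline is normal with this kit, but a sudden collapse could indicate a reagent or instrument fault, which is worth raising with Illumina in case they will replace the kit.

Much of this run is probably usable. With the usual V3–V4 primers, the insert is up to about 465 bases including primers, so the two reads must total about 485 to overlap comfortably. Truncating read 2 at 170 therefore prevents merging of the longer amplicons. In DADA2, try truncating at about 285 and 205, counted before primer removal, with maxEE relaxed to 2 and 5. See whether the losses occur at filtering or merging, and check that the longer amplicons survive, since losing them biases the community profile.

If merging remains poor, analyse read 1 alone, trimmed to about 250 bases. That usually supports diversity comparisons and many genus assignments, and may save you the second kit.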